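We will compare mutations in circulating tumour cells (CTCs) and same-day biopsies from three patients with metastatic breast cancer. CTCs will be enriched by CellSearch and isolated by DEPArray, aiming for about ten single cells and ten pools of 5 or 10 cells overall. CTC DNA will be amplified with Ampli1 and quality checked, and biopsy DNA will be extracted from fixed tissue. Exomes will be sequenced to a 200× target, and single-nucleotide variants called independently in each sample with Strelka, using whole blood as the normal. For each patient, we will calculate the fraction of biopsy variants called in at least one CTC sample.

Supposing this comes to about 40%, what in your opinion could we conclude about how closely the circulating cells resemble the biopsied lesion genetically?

Consider a mutant allele in a circulating cell. Often present as a single copy, it sits in preservative, passes through permeabilisation, staining and sorting, and may already be fragmenting if the cell is dying. Ampli1 then cuts the DNA with MseI and amplifies the pieces. A break, a failed ligation or an unfavourable fragment length can remove that allele, and a 200× average cannot restore it.

Pools and multiple samples rescue random losses, but each patient contributes only about six or seven samples before quality checks, and poorly amplified fragments tend to fail in all of them. Leaving a third to a half of sites uncallable is plausible as a rough estimate, and would turn true sharing of 60–80% into 40%. Meanwhile, fixation can deaminate cytosines in biopsy DNA, adding false, low-frequency variants that no CTC could match.

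Thus 40% would show shared ancestry and give a probable underestimate of sharing. It would not show that the other 60% are absent or that the populations have diverged. The fraction should be recalculated using confident biopsy variants at adequately covered CTC sites, inspecting reads directly for each mutant allele. Recovery of germline heterozygous variants in the same samples would estimate dropout, and only a shortfall beyond that would support genetic difference.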